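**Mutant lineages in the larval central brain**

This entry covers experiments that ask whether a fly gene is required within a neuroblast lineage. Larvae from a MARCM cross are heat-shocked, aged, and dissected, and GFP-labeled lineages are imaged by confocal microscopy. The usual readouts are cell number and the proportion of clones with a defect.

Confirm every clone's genotype by a readout that does not depend on GAL4.

1. Stain for the gene product, or check for loss of a GAL4-independent marker distal to the FRT on the GAL80 arm. Neuroblasts can heritably silence tub-GAL80, so GFP also labels heterozygous lineages.
2. Count clones per lobe in matched, unshocked siblings, including empty lobes, because background differs widely among insertions.
3. Assign genotype blind to phenotype, because dropping healthy-looking clones biases the answer.
4. Analyze confirmed mutants and record how many clones failed, because heterozygous lineages imitate incomplete penetrance.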